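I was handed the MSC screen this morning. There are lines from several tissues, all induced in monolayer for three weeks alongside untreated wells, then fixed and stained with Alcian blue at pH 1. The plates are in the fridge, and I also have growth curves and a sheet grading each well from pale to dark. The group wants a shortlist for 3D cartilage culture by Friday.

First I need to see where the blue sits. A line can fill its cells with stain, look as dark as the best, and still build hardly any cartilage. The grading sheet cannot distinguish that from deposited matrix, and growth rate won't help either. Nobody should extract these plates until I have pictures.

I'll have someone code the wells, then take brightfield and phase contrast pairs at 10× and 20×. If colour stops at the cell outlines, I'll mark the field intracellular. If it lies between and beyond them, it is extracellular. The rest are mixed or unstained. Piled-up blue cells could fool me, so clumps stay unresolved unless I see matrix at the rim.

To make my shortlist, a line must repeatedly show more matrix than its untreated wells. I'll sort those by the share of fields with matrix, induced minus untreated, ignoring gaps smaller than replicate scatter.

I should tell the group that this score is unvalidated. The real test is day 28 in 3D, with safranin O, collagen II, collagen I and mineral checks, ideally including one reject.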